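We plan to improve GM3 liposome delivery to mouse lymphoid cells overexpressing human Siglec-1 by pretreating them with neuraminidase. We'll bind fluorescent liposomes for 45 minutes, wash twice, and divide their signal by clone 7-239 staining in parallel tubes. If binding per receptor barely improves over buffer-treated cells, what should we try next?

Look first at your denominator, which comes from a binding probe used on two differently coated surfaces. A covered site goes uncounted until something exposes it. Aggregated proteins, for instance, can seem to lack their lipid anchors until unfolded, probably because the lipid is buried.

Here the cell's own sialic acids cover Siglec-1. Removing them helps both liposomes and antibody to bind, so your division cancels part of the benefit, and you might abandon a useful treatment.

Despite its nanomolar binding, 7-239 stains more brightly after neuraminidase without any need for extra receptor. Try 7D2, which also blocks ligand binding but changes little. Titrate it on both groups, stain in tubes separate from the liposomes, and use its background-subtracted median as your approximate measure of receptor.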